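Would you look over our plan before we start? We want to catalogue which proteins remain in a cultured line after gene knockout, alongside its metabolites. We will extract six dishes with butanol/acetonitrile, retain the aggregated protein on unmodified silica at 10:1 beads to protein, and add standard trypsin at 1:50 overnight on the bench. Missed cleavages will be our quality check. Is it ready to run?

You are asking an enzyme to digest something insoluble, then judging it solely by what comes off. Enzymes can cut exposed material thoroughly while leaving buried material alone. In bacterial envelope purifications, lysozyme added to intact cells probably leaves some wall undigested, and treatment after the wall has been exposed gives a cleaner product.

Your aggregates may shelter protein from trypsin in a comparable way, though this explanation has not been tested. Proteins that survived the knockout could then be missing from your catalogue, and you might think them lost.

I would change both the digest and the check. On these beads, room-temperature overnight digestion sacrifices 20–25% of the identifications available with rapid digestion, while producing the best missed-cleavage score. Resuspend each 100 µg of protein in 100 µL of rapid buffer with 5 mM TCEP and 20 mM chloroacetamide. Add heat-stable trypsin at 1:10 and shake for 40 minutes at 60 °C, without assuming that your ordinary enzyme tolerates this heat. Then monitor protein counts, sequence coverage and agreement between replicates.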